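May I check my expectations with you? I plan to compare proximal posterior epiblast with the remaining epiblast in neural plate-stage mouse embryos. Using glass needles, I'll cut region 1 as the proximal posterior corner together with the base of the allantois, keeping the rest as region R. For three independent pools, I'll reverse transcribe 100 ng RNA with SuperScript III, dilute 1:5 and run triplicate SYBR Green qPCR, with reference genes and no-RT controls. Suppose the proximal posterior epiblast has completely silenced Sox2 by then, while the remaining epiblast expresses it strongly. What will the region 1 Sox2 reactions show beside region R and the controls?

I start with what goes into the tube. At neural plate stage, the base of the allantois holds the primordial germ cells, which have switched Sox2 back on. This cut deliberately includes them, so even perfect dissection collects Sox2-positive cells.

Are there enough to matter? Roughly 20–40 germ cells among several hundred to a thousand cells make up a few percent of the piece. Their RNA follows the rest through extraction and reverse transcription, and pooling preserves that fraction. After dilution, I estimate 1–2 ng per well, or about 100 cells' worth, including a few germ cells' worth of Sox2 transcripts. That should be readily detectable, while the reference genes reflect the whole piece.

Sox2 has a single exon, so genomic DNA could also amplify, but DNase treatment and the no-RT wells deal with that.

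I therefore expect genuine Sox2 amplification in region 1, roughly 3–7 cycles later than R if expression per positive cell is comparable, with the same melt peak and well ahead of blank or very late no-RT controls. Complete epiblast silencing will look like reduced expression. I would check Dppa3 to confirm germ cells are present, and use SOX2 and AP2γ co-staining to establish whether the epiblast itself is negative.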